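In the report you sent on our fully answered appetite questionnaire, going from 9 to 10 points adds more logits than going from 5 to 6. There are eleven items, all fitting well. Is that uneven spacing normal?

Yes, that is normal, and it happens even when every item fits perfectly. Raw scores have a floor and a ceiling, while the logit scale has neither, so the conversion stretches towards both ends. Near the middle, several items are usually close to the respondent's level, and a small change in appetite is enough to gain a point. Near the top, most are already endorsed, so another point takes a larger change.

For illustration, with eleven equally difficult yes/no items, going from 5 to 6 adds about 0.36 logits, while going from 9 to 10 adds about 0.80. Your exact steps depend on how the item difficulties are spread, and you should see similar widening at the bottom.

Nothing needs correcting. Since everyone answered every item, the same conversion applies to all your respondents. Use the logit values when comparing groups or measuring change, and rescale them linearly to run from 0 to 100 if readers would find that easier. Standard errors also grow towards the ends, so check them before treating one person's larger jump there as a real change.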